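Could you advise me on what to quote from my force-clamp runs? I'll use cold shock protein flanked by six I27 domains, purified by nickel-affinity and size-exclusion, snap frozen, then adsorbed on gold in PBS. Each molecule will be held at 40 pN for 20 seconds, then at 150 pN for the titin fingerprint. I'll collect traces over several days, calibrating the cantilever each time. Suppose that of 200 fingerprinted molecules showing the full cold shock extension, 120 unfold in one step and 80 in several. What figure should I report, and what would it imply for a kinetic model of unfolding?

Polyprotein force clamp was developed on robust domains such as I27 and ubiquitin. It relies on the protein being folded before pulling, on its steps being distinguishable from those of the handles and surface, and on events lasting long enough to resolve. Cold shock protein is mechanically weaker, but it folds quickly and reversibly, and its full extension at 40 pN, roughly 15 to 18 nm, is well above nanometre-scale noise.

One risk is that extra steps come from surface peeling, damaged protein or the handles. To explain the result, these would have to affect 80 of 200 selected traces while summing to the correct cold shock extension. Peeling has no reason to give that total, and protein already unfolded by freezing or gold would extend as soon as force was applied. I27 seldom unfolds at 40 pN within 20 seconds and gives a larger step, while its own intermediate is subnanometre and appears near 100 pN. The fingerprint and length requirement therefore make artefacts on this scale unlikely.

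A second risk is limited resolution. Intermediates lasting less than roughly a few milliseconds, or separated by only a nanometre or two, will merge into one step. This could move some of the 120 into the multistep class, but would not erase the 80 already resolved.

The figure to report is 40% multistep unfolding (80 of 200, with a 95% confidence interval of about 33 to 47%) among fingerprinted, fully extending molecules at 40 pN within 20 seconds. State the detection limits, since the true fraction could be higher. A strictly two-state model is inadequate at this force, and the model needs partly unfolded intermediates. Parallel direct and multistep routes with an apparent 60:40 split are consistent with the counts, but establishing a separate direct route requires dwell-time distributions showing that missed brief intermediates cannot explain the single steps.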